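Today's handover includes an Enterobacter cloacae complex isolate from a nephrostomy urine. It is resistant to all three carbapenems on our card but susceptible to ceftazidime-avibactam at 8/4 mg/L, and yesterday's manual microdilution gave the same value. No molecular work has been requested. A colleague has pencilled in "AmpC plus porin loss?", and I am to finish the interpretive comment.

That guess is plausible, as are KPC and OXA-48-like enzymes, but I cannot drop metallo-β-lactamases. A functioning one can go unnoticed at the zinc concentration of standard media, on the card and in manual broth alike. My comment will call them "less likely, not excluded", and I will run a lateral flow test covering NDM, VIM and IMP before anyone starts the drug. A positive means warning the clinicians that the MIC is unreliable. I would then check for EDTA-inhibited carbapenemase activity before blaming zinc, since some susceptible carriers simply have a defective gene.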